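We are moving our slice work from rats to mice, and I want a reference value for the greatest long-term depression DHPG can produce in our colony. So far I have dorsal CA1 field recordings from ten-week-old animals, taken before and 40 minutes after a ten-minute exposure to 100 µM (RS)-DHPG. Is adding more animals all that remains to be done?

Extend the concentration range first. In adult rat CA1, 100 µM produces only about half-maximal depression, with an EC50 around 120 µM dorsally and 70 µM ventrally. More animals could simply make an underestimate more precise.

Give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM, and fit a Hill curve with a free slope. Expect to need about 1 mM, but report a maximum only if 3 mM gives similar depression and the plateau is well constrained. The rat evidence is limited, so let your mouse curve decide.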